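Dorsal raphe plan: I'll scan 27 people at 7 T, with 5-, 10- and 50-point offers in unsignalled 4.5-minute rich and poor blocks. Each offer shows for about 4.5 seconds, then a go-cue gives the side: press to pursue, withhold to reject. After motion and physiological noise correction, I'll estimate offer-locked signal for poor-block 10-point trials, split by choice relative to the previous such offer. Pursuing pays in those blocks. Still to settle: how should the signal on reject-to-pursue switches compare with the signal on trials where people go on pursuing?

BOLD follows local neural activity with a lag of roughly 4 to 6 seconds, so an offer-locked estimate captures evaluation of the offer along with some of the response that follows. The dorsal raphe is only a few millimetres across and lies beside the aqueduct, which is why 7 T resolution and physiological noise correction matter. Its signal pools serotonergic and other cells together with their inputs.

The task turns on opportunity cost. A 10-point offer can be worth skipping when 50s are common, but is worth taking when they are scarce. Because blocks are unsignalled, people must infer this from recent offers. A reject-to-pursue switch in a poor block is therefore a change of policy that brings behaviour into line with the environment, whereas continued pursuit applies a policy already in place.

Could the button press produce a difference? With the go-cue only about 4.5 seconds after offer onset, motor and offer responses will overlap. However, both trial types end in a press, and in both the side is unknown until the cue. They also share the offer value and block type. The rejection that defines a switch happened on an earlier trial, usually many seconds before. Movement is thus largely common to the two conditions and should cancel in the contrast.

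My prediction is a larger dorsal raphe signal on reject-to-pursue switches than on continued pursuit, peaking roughly 4 to 8 seconds after offer onset. This fits the nucleus's role in tracking the reward environment and supporting flexible behaviour, though the direction is a hypothesis that the scan will test. I expect a modest effect, with precision limited by the number of switches, since people should mostly keep pursuing once they have adapted. I'll compute switch minus repeat within each person and test that difference across the 27.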